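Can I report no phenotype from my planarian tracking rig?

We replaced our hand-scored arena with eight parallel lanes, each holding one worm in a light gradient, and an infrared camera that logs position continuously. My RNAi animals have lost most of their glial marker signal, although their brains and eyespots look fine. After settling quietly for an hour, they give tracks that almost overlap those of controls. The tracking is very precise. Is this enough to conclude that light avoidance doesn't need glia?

Not yet, because you have only measured rested animals. Worms lacking glia can navigate almost normally in that state, then lag or fail after sustained stimulation that controls take in stride. A better camera cannot capture a defect that the conditions never bring out, and a quick buzz of the plate may not bring it out either. Try this sequence.

1. Pilot the treatment in step 3 on spare controls, and soften it if their light avoidance suffers.
2. Block outside light, start each worm at the center of its lane, and track a five-minute baseline in both groups.
3. Move the worms to matching dishes with equal volumes of planarian water. Run them on an orbital shaker at 50 to 100 rpm for a full 20 minutes, directly beneath an LED lamp 25 to 30 centimeters away. Check that the water does not heat up.
4. Return them straight to the lanes for another five minutes. Drop your settling hour, since they might recover during it. Stagger batches so that every transfer is equally quick.
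5. Track some unstimulated worms twice to check for an effect of retesting.
6. Extract positions at each minute, scoring darker as higher. Retain animals that never reach the end.
7. Compare each group's mean with the lane midpoint by Bonferroni-corrected one-sample t-tests, leaving out time zero, and compare the groups with each other.
8. Estimate (RNAi after − RNAi before) − (control after − control before) in a model that accounts for worm and batch. A negative estimate indicates a deficit revealed by the challenge.
9. Use speed and heading to distinguish sluggishness from disorientation, then verify glial loss in the tested animals.

Support for this procedure is limited, and partial depletion may give a modest effect. Even a clear deficit could reflect your gene's role in another tissue.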